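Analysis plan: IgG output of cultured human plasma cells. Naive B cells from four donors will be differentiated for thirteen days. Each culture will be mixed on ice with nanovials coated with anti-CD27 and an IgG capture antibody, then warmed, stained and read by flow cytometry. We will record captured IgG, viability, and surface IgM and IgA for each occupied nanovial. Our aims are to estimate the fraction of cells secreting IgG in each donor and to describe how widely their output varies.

Plasma cells can release IgG even on ice, and during loading it reaches every nanovial, making non-secretors look positive. We will therefore add unconjugated soluble anti-IgG to the cells at 25 µg/mL before mixing them with nanovials. After loading, we will rinse twice with cold buffer on a strainer, because leftover blocker would compete for real signal. Capture will last only 30 minutes at 37 °C, since saturation would hide differences in output. A pilot with and without blocker will check that IgM-positive events dim while the bright population remains.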